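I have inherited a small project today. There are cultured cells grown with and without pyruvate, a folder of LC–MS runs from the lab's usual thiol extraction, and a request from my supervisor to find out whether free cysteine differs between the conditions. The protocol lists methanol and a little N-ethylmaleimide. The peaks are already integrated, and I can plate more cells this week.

Most people would just compare the capped cysteine peaks. But even a little N-ethylmaleimide draws cysteine out of its reversible pyruvate adduct, so I would be counting bound and free together and could miss a decrease completely.

I'll extract fresh cells in plain 80% methanol and measure 1DC and 3GC, which cysteine forms irreversibly with triose phosphates while the cells are alive. I'll normalise to labelled standards and report fold changes. These are only lightly tested surrogates, so I'll check that they follow cystine supply and that triose phosphates stay level.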